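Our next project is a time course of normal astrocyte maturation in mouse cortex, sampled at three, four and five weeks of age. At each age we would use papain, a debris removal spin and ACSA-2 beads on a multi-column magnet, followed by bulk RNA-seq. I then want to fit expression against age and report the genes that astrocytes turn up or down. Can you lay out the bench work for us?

A quick analysis could credit maturing astrocytes with a trend that really reflects which other cells reached the tube. ACSA-2 eluates from myelinating mouse forebrain can be roughly one-third positive for O4, an oligodendroglial marker. That number rests on scant data from four-week-old mice of a disease-model colony. Age may alter it greatly, and age is the very thing you are comparing.

1. Make a trial eluate at each of the three ages. Label it for ACSA-2, O4 and viability, and include a nuclear dye that enters living cells. Record the O4-positive fraction of live, nucleated singlets.
2. Let that result set the protocol. Negligible fractions at all ages mean that you can skip depletion. Signal mainly on debris or doublets calls for better cleanup first. Intact positive cells that are numerous, or that vary with age, call for depletion throughout the series.
3. To deplete, block Fc receptors once debris and red cells are gone. Incubate with anti-O4 MicroBeads following the manufacturer's instructions, load the columns and collect the unbound cells.
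4. Incubate those cells with ACSA-2 MicroBeads, load fresh columns and elute what binds.
5. Check a portion by flow cytometry after 15 minutes at 4 °C in ACSA-2-APC and O4-PE, both diluted 1:75, with DAPI added before reading.
6. Before the main collection, carry two halves of one suspension through selection, depleting only one. Compare astrocyte numbers and Mog normalised to an astrocyte gene by qPCR. Staining alone could flatter the result, because the beads might conceal O4.

Depletion removes most O4 signal and can bring purity to around 85%, which is only a planning figure. Its effect on expression is not established, so handle all ages identically. If recovery is poor or Mog stays level, use a fluorescence sorter. Whichever route you take, do not report a myelin gene as part of astrocyte maturation until you have located its transcript inside astrocytes.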